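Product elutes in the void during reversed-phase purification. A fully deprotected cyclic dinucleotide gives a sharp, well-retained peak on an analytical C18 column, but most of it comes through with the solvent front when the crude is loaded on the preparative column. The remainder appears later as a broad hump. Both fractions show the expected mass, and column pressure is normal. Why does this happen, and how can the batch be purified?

Most likely the sample solution is carrying the product through the column. Residual solvent, amine and fluoride salts from deprotection are diluted instantly in an analytical injection, but act as the mobile phase in a large one. Reinject both fractions analytically: identical retention confirms a loading problem rather than isomers.

Pool them, evaporate the volatiles and dilute five- to tenfold with 0.1 M triethylammonium acetate, checking that the pH is near 7. Equilibrate with at least five column volumes of that buffer containing 2% acetonitrile. Load a tenth of the batch, hold for two column volumes, then run to 20% over 30 minutes. Keep the flow-through.

If even that portion breaks through, inject a tiny amount in buffer. Poor retention then points to inadequate ion pairing or a phase dewetted by fully aqueous eluent, so match the analytical buffer, rewet with 70% acetonitrile and re-equilibrate. Good retention points to remaining salts or overload, so desalt or split the batch. For guanine-rich compounds, a persistent hump may be aggregation, which dilution and running at 40 to 50 °C reduce.

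The fallback is anion exchange from dilute solution with a triethylammonium bicarbonate gradient. Next time, precipitating the desilylation mixture with acetone should remove most of the interfering material.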